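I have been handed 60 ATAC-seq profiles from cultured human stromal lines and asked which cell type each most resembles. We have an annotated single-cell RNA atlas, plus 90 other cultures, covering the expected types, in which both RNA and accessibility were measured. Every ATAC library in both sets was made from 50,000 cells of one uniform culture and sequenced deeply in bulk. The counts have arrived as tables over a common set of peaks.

The paired cultures can connect the atlas to the unknowns, so what I need to settle is how to represent accessibility. If these were individual nuclei, I would start by summing fragments per gene. One nucleus has no reads at most peaks, and pooling seems to repay the loss of distal enhancers by reducing that noise.

But each of my profiles already pools 50,000 cells, on both the paired and unknown sides. Open sites will have substantial counts, and a low count means something. There is little missing signal for gene sums to compensate for, so I will use the peak tables as delivered.

I will normalize both tables identically and take logs. Then I will code the atlas labels as +1 and −1, regress them on normalized expression by partial least squares, and score the paired cultures from their RNA. A second regression will learn those continuous scores from peaks. Each unknown gets the type with its highest rescaled prediction. As always, I will hold out some paired cultures to tune the components and check the calls.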